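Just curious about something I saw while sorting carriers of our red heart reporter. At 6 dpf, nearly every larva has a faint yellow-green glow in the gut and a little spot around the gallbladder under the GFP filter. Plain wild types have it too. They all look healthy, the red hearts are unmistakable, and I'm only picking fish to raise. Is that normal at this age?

Yes, that's normal at 6 dpf. Bile is naturally fluorescent, and by this age it is collecting in the gallbladder and passing into the intestine, which gives you the little spot and the yellow-green glow. Remaining yolk and any food can add to it. Seeing the same thing in wild types tells you it has nothing to do with your reporter.

Just keep picking the ones with clear red hearts and inflated swim bladders, and raise them as usual.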